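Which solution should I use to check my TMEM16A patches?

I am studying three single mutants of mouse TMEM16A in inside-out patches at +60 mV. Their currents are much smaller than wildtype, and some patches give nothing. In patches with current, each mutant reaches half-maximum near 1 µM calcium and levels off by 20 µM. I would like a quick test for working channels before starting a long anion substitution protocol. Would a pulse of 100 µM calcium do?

Yes, 100 µM calcium is a good choice here.

High calcium becomes misleading when a mutation damages the calcium-binding site and pushes the EC50 into the millimolar range or beyond. Working channels can then stay shut even in 10 mM calcium or strontium. Such mutants need whichever activator their defect affects least, regardless of its strength on wildtype. For TMEM16A that is millimolar cadmium, which requires no added cysteine, although wildtype is about a thousand times less sensitive to it than to calcium.

Your mutants, however, are half-activated near 1 µM and reach a plateau, so their calcium sensitivity is essentially normal. The fraction of maximal current is 1/[1 + (EC50/c)^h]. Even with a Hill coefficient h of only 1, a concentration c of 100 µM gives about 99%. Cadmium would add nothing to your test.

1. Excise into a calcium-free solution containing EGTA, and record the baseline at +60 mV.
2. Promptly apply 100 µM free calcium until the current levels off. Keep the pulse short to limit rundown.
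3. Return to the calcium-free solution and confirm that the current falls to baseline. If it persists, suspect the seal.
4. Subtract the baseline, and compare the response with untransfected patches treated identically.
5. Start the anion substitutions only if the reversible current is comfortably larger than leak and background.
6. Repeat the pulse in the original solutions at the end to see how much current you have lost.

If a fresh patch gives nothing, check that the solution reaches the tip and that you have not pulled a sealed vesicle. Otherwise, conclude that it holds too few working channels and move on. The small currents could reflect fewer channels, lower conductance or lower maximal open probability, but you are already supplying enough calcium.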